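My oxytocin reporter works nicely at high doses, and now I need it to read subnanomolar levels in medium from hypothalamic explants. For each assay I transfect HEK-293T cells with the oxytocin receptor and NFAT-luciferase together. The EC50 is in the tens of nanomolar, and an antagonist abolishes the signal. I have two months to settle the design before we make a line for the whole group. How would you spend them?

Most people would titrate the two plasmids and then start on an amplifier. However, titration only changes average expression, leaving some cells overloaded and others with hardly any receptor. That spread is the likely reason transient assays can hide a hundredfold or more of a sensor's sensitivity. A large response at high doses cannot tell you whether this is happening.

Begin by moving the receptor into a selectable Sleeping Beauty transposon. Deliver it with transposase and select for around ten days, checking that untransfected controls die. You can test the pool straight away by transfecting NFAT-luciferase, since most of any gain may appear before you isolate clones.

Expose the pool, your usual transfectants and receptor-free cells to vehicle and 1 pM to 10 µM oxytocin, in triplicate, for about 24 hours. Fit the EC50s, and look for graded responses at explant concentrations above the vehicle mean plus three standard deviations. There is too little evidence to predict your receptor's shift. Screen clones if the pool is borderline, and reserve amplification for a shortfall that persists.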